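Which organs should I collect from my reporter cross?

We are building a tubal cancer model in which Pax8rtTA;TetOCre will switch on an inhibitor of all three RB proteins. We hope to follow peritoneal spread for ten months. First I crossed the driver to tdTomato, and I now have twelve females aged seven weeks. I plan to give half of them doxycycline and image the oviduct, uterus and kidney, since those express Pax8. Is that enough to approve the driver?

Add the ovary and, above all, the thymus of your untreated mice. This driver can recombine in thymic epithelium without doxycycline while the oviduct stays clean. A list based on Pax8 expression misses that.

Recombination is permanent, and disabling the RB family in these cells frees E2F, raises Foxn1 and makes them multiply. The thymus can grow enough to fatally restrict breathing within roughly two months, long before your endpoint.

1. Choose organs by promoter expression, known leak and where your allele could do harm. That puts oviduct, ovary and thymus first, with uterus and kidney second.
2. Give six females 2 mg/mL doxycycline in their drinking water for two weeks. Never expose the other six.
3. Take the same organs from both groups at the same age. Only the untreated thymus can distinguish leak from induced off-target activity.
4. Stain thymic sections for keratin or EpCAM, and divide tdTomato-positive epithelial cells by all epithelial cells. Thymocytes would swamp a whole-organ measurement.
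5. Assess each organ on its own. Expect oviduct label only with treatment, no ovarian surface label, and thymic label in both groups.
6. If the thymus is labeled, pilot the full cancer genotype on and off doxycycline. Watch breathing, and compare thymus weight and histology with Cre-negative littermates through your planned endpoint. Normal thymus size in a reporter mouse says little, because its RB proteins still work.

If you find overgrowth, restrict the work to early lesions, validate an Ovgp1-based Cre, or recombine oviduct organoids in culture and graft them into the ovarian fat pad. Reducing doxycycline cannot stop something that happens without it.

Other alleles may fare better. For example, p107 and p130 can compensate when only Rb1 is lost. Published evidence for the leak is limited, so let your own sections establish its extent.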